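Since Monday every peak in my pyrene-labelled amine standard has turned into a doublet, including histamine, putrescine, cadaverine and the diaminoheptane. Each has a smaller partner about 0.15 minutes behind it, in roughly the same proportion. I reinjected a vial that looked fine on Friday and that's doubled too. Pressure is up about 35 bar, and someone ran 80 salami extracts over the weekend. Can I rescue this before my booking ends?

Probably, yes, in an hour or two. Fat and protein from the salami have most likely partly blocked the guard or inlet frit, splitting the flow and so every peak alike. Friday's vial clears your labelling, so keep your standards.

Remove any guard cartridge and inline filter, then inject that vial once. If the peaks are single, fit replacements and carry on.

If they are still doubled, backflush the column, provided the manufacturer allows it (some small-particle columns cannot be reversed). Disconnect the detector and run to waste at half your normal flow. Use about ten column volumes each of buffer-free 10% acetonitrile, pure acetonitrile and isopropanol, roughly 15 mL each for a 150 × 4.6 mm column. Slow down further for the viscous isopropanol. Restore the normal direction, return through acetonitrile, equilibrate and reinject.

Doublets that survive this suggest a stubborn blockage or, if pressure has recovered, a void at the column head. Swap the column in either case, and do that first if time is short. If a good column also splits peaks, check the inlet fitting, needle seat and injector rotor seal.

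Keep your samples cold and dark meanwhile, then recalibrate and rerun anything measured since Monday. Tell the salami's owner too, as their later runs may be affected.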